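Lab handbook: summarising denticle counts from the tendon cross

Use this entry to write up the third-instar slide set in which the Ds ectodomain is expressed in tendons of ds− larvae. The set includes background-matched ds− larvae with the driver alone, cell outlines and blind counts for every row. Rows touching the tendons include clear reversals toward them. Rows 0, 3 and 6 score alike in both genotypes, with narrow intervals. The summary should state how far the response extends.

Most people would compare the two genotypes and report the farthest altered row, and that is right for this set. The approach misleads when distant rows shift, because such shifts can also occur without Ds–Ft signalling. Interpreting them requires the same construct in ft− larvae, with a separate ft− baseline. Here the distant rows match their baseline, so there is no apparent spread for those crosses to explain.

1. Confirm from the outlines that the reversed cells touch tendons, because irregular rows can disguise distance.
2. Calculate (anterior − posterior)/(all denticles) per row and larva. Include sideways denticles in the total so that disorder does not inflate the score.
3. Subtract the driver-only mean from the overexpression mean for each row. Calculate intervals across larvae, since denticles within one animal are not independent.
4. Report a detectable range of one cell, because only immediate neighbours turn toward the source.
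5. Include the intervals for rows 0 and 6, so that readers can see how small an effect could have been missed.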